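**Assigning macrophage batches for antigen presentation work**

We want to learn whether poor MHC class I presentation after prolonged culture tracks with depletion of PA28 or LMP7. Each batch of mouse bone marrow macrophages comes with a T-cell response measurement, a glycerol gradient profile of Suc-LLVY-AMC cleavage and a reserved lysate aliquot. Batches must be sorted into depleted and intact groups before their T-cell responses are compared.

1. **Probe every reserved aliquot for PA28β and LMP7.** Sorting by cleavage could place depleted batches in the intact group and conceal a real association. Activity can survive PA28 loss almost fully, and β5 takes LMP7's place.
2. **Calibrate with replicate wild-type, PA28-null and LMP7-null macrophages.** Outside results for LMP7 point in different directions, and support for the PA28 result is limited, so we must check our own preparation. At equal protein loading, calculate summed peak activity divided by the wild-type value. Base any threshold on control separation and scatter.
3. **Assign groups from the bands, separately for each protein.** A normal peak never overrules a depleted band. Note that PA28β can overlook isolated PA28α loss or defective docking.
4. **Check depleted or low-activity batches for core α-subunits.** A clear drop in both PA28 and cleavage suggests another fault that could itself affect presentation. Native gels probed for α4, Rpt6 and PA28β can check assembly.
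5. **Compare T-cell responses last.** PA28 can influence peptide processing even when the gradient looks normal.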